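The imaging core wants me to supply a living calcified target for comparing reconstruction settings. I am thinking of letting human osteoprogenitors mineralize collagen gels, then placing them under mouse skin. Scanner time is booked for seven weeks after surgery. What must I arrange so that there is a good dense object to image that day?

I cannot rely on cultured mineral staying put. Similarly mineralized GelMA loses its signal within weeks under the skin of male NSG mice and makes no bone unless given BMP-2. Persistence in collagen is untested, so I will assume the same risk and measure it. I will scan a few gels without BMP-2 at baseline and weekly through week 7, at one threshold, expecting them to fade. The gels meant for the core will each get BMP-2 at implantation, starting at 22.5 µg in 40 µL fibrin glue per 65 µL gel.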